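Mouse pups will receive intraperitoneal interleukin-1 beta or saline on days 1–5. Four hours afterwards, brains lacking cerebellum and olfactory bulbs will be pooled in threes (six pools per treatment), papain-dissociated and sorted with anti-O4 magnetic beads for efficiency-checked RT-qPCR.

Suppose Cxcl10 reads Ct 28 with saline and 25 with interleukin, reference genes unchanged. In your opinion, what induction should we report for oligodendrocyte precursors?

A fall of three cycles with stable reference genes corresponds to an eightfold increase at near-perfect efficiency, or about sevenfold at 90%. The question is whether preparing the cells could create that difference or assign it to the wrong population.

Papain cleaves surface proteins, but O4 recognises sulfatide and related lipids, so the sorting target should survive. Warm digestion and trituration can induce stress and inflammatory transcripts, while antibody binding and column passage are brief and normally cold. Both groups undergo all these steps, so a shared handling signal would tend to raise the saline baseline and shrink the ratio. It is unlikely to manufacture an eightfold difference.

Carryover deserves more attention, because columns can retain clumps, and microglia or astrocytes can accompany O4-positive cells or debris. Both can express Cxcl10 strongly. As a rough illustration, if contaminants supplied 3% of the RNA, they would need over 200 times the saline fraction's Cxcl10 level to explain the entire rise. That is possible for such an inducible chemokine, but it also requires the precursors to stay unresponsive amid strong inflammation, although oligodendrocyte lineage cells can themselves make Cxcl10. With a good sort, some contribution is more likely than a wholly borrowed signal. Measuring Itgam and Aldh1l1 alongside Cxcl10 in the retained and flow-through fractions would indicate its size, and in situ co-detection would be needed to establish expression in individual precursors.

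I would report approximately eightfold induction of Cxcl10 mRNA in the O4-enriched oligodendrocyte precursor fraction, four hours after the final interleukin-1 beta injection, relative to saline (ΔΔCt of −3, six pools per treatment). Use your measured efficiency for the exact figure and give the sort purity alongside it. This describes the response to systemic treatment, without implying that interleukin acts directly on the precursors.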